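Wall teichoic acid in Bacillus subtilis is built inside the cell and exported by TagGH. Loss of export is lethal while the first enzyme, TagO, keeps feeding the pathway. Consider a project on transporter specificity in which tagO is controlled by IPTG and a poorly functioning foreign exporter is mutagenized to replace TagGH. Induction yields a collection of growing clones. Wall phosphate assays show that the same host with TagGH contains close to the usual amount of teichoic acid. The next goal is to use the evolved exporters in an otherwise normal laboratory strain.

An exporter that is adequate under induced tagO may be inadequate under native tagO. The phosphate assay cannot settle the matter, because it records what the pathway delivers through TagGH. Reading its small shortfall as the small extra load that an evolved exporter must bear confuses final output with the activity required to stay alive. A clone can survive selection on far less teichoic acid than that control contains.

Regard each hit as partially functional, and begin with two preliminary checks. First, reject clones without the polymer and reintroduce the other alleles into a clean selection host. This establishes causation in that host alone. Second, measure teichoic acid per cell mass for each variant, comparing it with wild type and with the induced TagGH control. Examine colonies and cell shape as well. Low content, small colonies or distorted rods suggest little reserve.

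Most of the effort belongs in the third step, which is to rebuild every candidate in cells whose tagO regulation is untouched. Install an inducible tagGH at a neutral site, and keep it expressed while placing the variant at the normal exporter locus with the native promoter and ribosome-binding site. Without this protection, construction itself could select suppressors that make a failing exporter appear successful.

Fourth, spread serial dilutions on medium with and without inducer. Include TagGH and the unevolved foreign exporter as controls, and assess both colony size and the ratio of counts without inducer to counts with it. Sampling a few candidates leaves the others undecided. Fifth, remove the inducible tagGH from successful strains, since background expression may sustain growth, and assay the polymer again.

State the outcomes for the two hosts separately, and schedule the project so that it can absorb the loss of most hits. Evidence for the size of this loss is narrow and may not carry over between transporters, so only the rebuilt strains can give the fraction for this system.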